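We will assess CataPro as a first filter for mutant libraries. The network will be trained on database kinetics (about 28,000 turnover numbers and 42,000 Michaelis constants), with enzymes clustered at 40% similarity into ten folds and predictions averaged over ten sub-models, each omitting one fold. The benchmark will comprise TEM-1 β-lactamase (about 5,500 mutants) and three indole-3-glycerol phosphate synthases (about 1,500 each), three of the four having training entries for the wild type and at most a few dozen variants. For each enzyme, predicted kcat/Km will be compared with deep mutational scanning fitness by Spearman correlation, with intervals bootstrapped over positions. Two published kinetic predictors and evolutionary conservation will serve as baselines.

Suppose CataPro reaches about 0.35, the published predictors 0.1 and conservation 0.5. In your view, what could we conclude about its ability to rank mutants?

The obvious reading is that CataPro ranks mutants modestly, better than the published kinetic predictors and worse than conservation. With a few hundred positions per enzyme, the bootstrap intervals should be roughly ±0.05 to 0.1, so gaps of 0.25 and 0.15 are likely to be resolved, particularly in paired comparisons.

What could undo this is that three enzymes occur in the training data. Averaging the sub-models does not hold them out, since nine of the ten will have seen each one. To explain the result, though, that exposure would have to teach the ordering of thousands of mutants. A wild-type entry mainly sets an enzyme's overall level, which does not affect a within-enzyme Spearman correlation. A few dozen variants amount to under 1% of the TEM-1 library and roughly 2 to 3% of a synthase library. Even memorizing them, with some carryover to other substitutions at those sites, would probably add only a few hundredths. That cannot account for the lead over the other predictors, and removing it would only widen the gap to conservation.

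The straightforward reading therefore holds. On these two enzyme families, CataPro has a real but modest ability to rank mutants by fitness, which reflects folding and expression as well as catalysis. It would give some enrichment over random selection and outperforms the two kinetic predictors, but conservation is the better stand-alone first filter for retaining functional mutants.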